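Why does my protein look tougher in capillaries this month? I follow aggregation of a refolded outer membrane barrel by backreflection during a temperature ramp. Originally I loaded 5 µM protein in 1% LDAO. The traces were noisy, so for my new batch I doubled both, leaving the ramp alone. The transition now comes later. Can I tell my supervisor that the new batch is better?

Not yet, because doubling both could explain it. Even at an unchanged ratio, with plenty of empty micelles, additional detergent can apparently delay aggregation more than additional protein hastens it. Reload the new batch at your old concentrations for a fair comparison. Also fill one row of capillaries with a fivefold protein range at 1% LDAO, and another with an eightfold range of both at your usual ratio. Midpoints may go down along one row and up along the other. This hasn't been established broadly, so run both rows to see what your barrel does.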